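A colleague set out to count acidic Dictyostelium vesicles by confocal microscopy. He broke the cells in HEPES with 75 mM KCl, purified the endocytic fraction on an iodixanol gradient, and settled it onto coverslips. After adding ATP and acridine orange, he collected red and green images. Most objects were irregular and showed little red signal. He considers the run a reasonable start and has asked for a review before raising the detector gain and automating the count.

Acridine orange accumulates as a weak base, so its uptake reports the gradient that a vesicle still has when stained. Dictyostelium vesicles can lose that gradient, and aggregate, when isolated with more than about 25 mM monovalent ions. The likely route is exchange of luminal protons for outside cations in the cold. His dim, irregular objects may therefore be clusters of neutralized vesicles, which extra gain cannot fix. Lengthy iodixanol purification can also drain acidity beyond what ATP will recover. I recommend a new preparation.

1. Replace the KCl medium, which is the most important change. For one litre, use 71.9 g sucrose (210 mM), 4.77 g HEPES free acid, 1.05 g K₂SO₄, 0.35 g NaCl and 0.20 g MgCl₂·6H₂O, adding 0.154 g dithiothreitol fresh. Set pH 7.3 with Tris, avoiding KOH and NaOH.

2. Chill log-phase cells on ice for five minutes in five volumes of this solution, then push them twice through a 5 µm polycarbonate membrane.

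3. Remove debris at 4 °C with five minutes at 1,000×g, followed by ten minutes each at 2,000×g and 4,000×g.

4. Spin the supernatant for ten minutes at 20,000×g, and omit the iodixanol.

5. Take up the pellet in the same solution containing 1 mM ATP and 10 mg/ml bovine serum albumin, and image without delay. Stain and rinse in it too, because even a brief drop in sucrose can cost the gradient.

6. Pilot the dye concentration, and confirm that 2 µM nigericin removes the red signal being counted.

7. Verify acidity separately using cells fed 2 mg/ml FITC-dextran for two hours. Compare their vesicles' 494/450 nm excitation ratio, at 518 nm emission, against standards, expecting a pH a little above 6.

The salt threshold rests on limited observations, and experience elsewhere is mixed. He should image a short salt series at matched osmolarity before accepting this diagnosis.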